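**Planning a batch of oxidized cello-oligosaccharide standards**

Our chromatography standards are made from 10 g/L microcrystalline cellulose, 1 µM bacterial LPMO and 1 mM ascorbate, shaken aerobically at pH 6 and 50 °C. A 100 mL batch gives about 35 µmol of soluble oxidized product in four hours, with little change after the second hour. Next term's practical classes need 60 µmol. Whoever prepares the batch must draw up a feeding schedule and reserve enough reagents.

Base the schedule on a small restart test. Feeding enzyme and ascorbate together by default can deliver less product than feeding enzyme alone.

1. Run a pilot and sample it at two and four hours. Matching values establish that production has stopped.
2. Divide product concentration by initial ascorbate concentration. Each cut requires about one ascorbate, so a value near one points to depletion. Ours is 0.35, which leaves room for unused reductant.
3. Treat that value as a minimum for consumption. Side reactions also use ascorbate, and some oxidized sites stay on the solid, particularly with enzymes that release their products poorly.
4. Dispense five well-mixed portions. Leave one alone, and give the others 1 µM enzyme, 1 mM ascorbate, both, or 10 g/L cellulose with 1 mM ascorbate. The enzyme-only portion matters most, because it reveals whether usable reductant and substrate remain. Use copper-loaded enzyme cleared of excess copper, since free copper speeds ascorbate oxidation.
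5. Incubate for about 20 hours, filter, and treat the filtrates with endoglucanase. This reduces the mixture to oxidized dimers and trimers that can be quantified chromatographically.
6. Multiply each concentration by its volume after additions divided by its volume before, then subtract the control. This keeps dilution from distorting the gains.
7. If enzyme alone restores production and the enzyme-free feeds do not, schedule an enzyme-only feed. Add ascorbate only if the combined feed gained more. Unneeded ascorbate probably creates peroxide that harms the fresh enzyme, although the evidence is limited and the loss differs among LPMOs.
8. Divide 60 µmol by the chosen treatment's dilution-corrected total product, in µmol/L, to obtain the starting volume. Reserve 1 nmol of enzyme per mL for each dose, and verify the yield at full scale because aeration may differ.
9. Retest before scheduling any further feed, since the reductant will eventually be used up.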